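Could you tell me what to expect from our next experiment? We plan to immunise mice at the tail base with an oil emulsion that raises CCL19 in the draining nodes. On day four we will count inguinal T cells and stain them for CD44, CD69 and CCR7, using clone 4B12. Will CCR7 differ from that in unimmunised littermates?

You would be judging a protein's abundance through one antibody site while also changing the supply of something that binds that protein. Antibodies count only the sites they can reach, so a covered target looks like a missing one. Brain histologists meet this when fixed astrocytes, the neurons' support cells, stain weakly for a GFP reporter they do express. Heating improves the staining, probably by reopening sites hidden during fixation.

Your immunised mice may therefore look CCR7-low even if their receptor numbers hold steady. You could end up describing cells that are receiving a strong signal to stay as ready to exit.

Specifically, receptor-bound CCL19 can interfere with 4B12. Experience differs among labs, and real downregulation is possible too, so let paired samples decide. Keep the cells cold and divide each suspension, controls included. Mock-wash one portion and expose the other to ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds. Neutralise at once with excess cold buffered medium, wash twice and stain identically. Within matched subsets, recovery to the washed control level points to masking, whereas a gap that closes because controls fade suggests acid damage.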